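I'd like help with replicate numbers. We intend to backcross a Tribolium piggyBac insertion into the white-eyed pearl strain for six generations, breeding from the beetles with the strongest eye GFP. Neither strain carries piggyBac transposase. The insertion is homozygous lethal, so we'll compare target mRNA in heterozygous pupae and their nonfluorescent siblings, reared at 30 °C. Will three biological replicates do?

The usual fear is that the element will jump during the crosses, but without its transposase it should stay put.

My concern is that a signal which any copy could produce is standing in for one particular copy. Where an extra copy exists, repeated outcrossing can pull the two apart. Since expression depends on genomic surroundings, the one you want may be the dimmer, and it will be selected out.

If that happened to your GFP lines, more replicates would only measure the wrong beetles more precisely. I can't say that your strain has an extra insertion, but Drosophila gives a reason to check. Backcrossing a mini-white jeb[k05644] stock can yield orange-eyed flies with the allele and red-eyed flies without it, and both lines are homozygous lethal. The wrong one even has raised target mRNA, so a difference from controls proves little.

Settle identity before sample size. At each generation, compare fluorescence at the same stage and sex, and found a family from every intensity. After breeding, genotype the founders with one primer in piggyBac and one in the flanking gene. Carry positive families on until they give a single fluorescent class, and retest them. Then use a pilot to estimate variation, and plan for a fall of only a quarter, as in the true fly heterozygotes. That is about 0.4 cycles, so I'd budget for six biological replicates and adjust after the pilot.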